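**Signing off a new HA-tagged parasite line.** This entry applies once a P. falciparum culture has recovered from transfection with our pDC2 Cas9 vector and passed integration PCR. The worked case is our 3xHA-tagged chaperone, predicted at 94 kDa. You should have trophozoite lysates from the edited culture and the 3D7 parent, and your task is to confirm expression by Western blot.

1. Read the vector map, because Cas9 may also carry 3xHA and linger after selection.
2. If it carries HA, add trophozoites expressing that Cas9 as their only HA protein. The parent cannot reveal Cas9 (168 kDa) or its presumed fragment (about 95 kDa).
3. Require the 168 kDa band in this control, since a blank lane excludes nothing.
4. Run a long gel and image it uncropped, accepting only a band missing from both controls.
5. Resolve any overlap with a chaperone-specific antibody or verified Cas9-free clone, because size cannot establish identity.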